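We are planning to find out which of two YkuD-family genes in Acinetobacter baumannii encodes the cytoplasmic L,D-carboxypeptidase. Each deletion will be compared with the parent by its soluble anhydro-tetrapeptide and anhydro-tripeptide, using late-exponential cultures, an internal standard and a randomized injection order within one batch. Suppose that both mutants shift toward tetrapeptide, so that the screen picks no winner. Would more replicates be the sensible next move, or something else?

Instrument drift is the usual suspect when two mutants look alike, but your internal standard and randomized order take care of it.

What concerns me is that the molecules you count have a history before they reach the enzyme you want. If an earlier step can leave the same mark on them, losing either step moves the final mixture the same way. Repetition only measures that ambiguous change more precisely.

Anhydromuropeptides are released from the wall with whatever stems it had. Without the periplasmic L,D-transpeptidase, the wall supplies fewer tripeptides, even though cytoplasmic trimming works normally. You might conclude that you have two redundant carboxypeptidases. Choosing the mutant with less tripeptide is no safer, since a true carboxypeptidase mutant still receives tripeptide from its wall.

Because either loss can produce your shift, spend the effort on three different comparisons. Begin with UDP-MurNAc-tetrapeptide, which may already be in your data files. It should go from undetectable to abundant in the carboxypeptidase mutant, as UDP-MurNAc-pentapeptide falls, and remain undetectable in a transpeptidase mutant.

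Then profile muramidase-digested sacculi from all three strains. Loss of 3-3 cross-links and tripeptide stems identifies the transpeptidase, whereas the carboxypeptidase mutant keeps its 3-3 links.

Last, remove the importer gene ampG from the parent and both mutants, and analyze cells and supernatants. The deletion that no longer changes anhydro-tetrapeptide is your cytoplasmic candidate.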